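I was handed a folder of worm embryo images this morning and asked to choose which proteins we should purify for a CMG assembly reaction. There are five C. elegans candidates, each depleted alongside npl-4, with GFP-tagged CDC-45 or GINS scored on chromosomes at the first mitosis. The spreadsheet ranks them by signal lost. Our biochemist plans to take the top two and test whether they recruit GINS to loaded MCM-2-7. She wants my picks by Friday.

Picking the top two could commit her to months of testing an activator for a recruitment job it does not have. SLD-2 would rank well on this sheet, since its depletion leaves little mitotic CMG, yet GINS is recruited without it. I can't correct the ranking, because the frequency of such mistakes is unknown.

I need to see whether GINS ever arrives. That means new movies of each depletion, without npl-4 RNAi, following GINS and histone in the female pronucleus from the end of meiosis II. Without unwinding, the chromosomes stay condensed whichever step has failed, so bound GINS will stand out against the nucleoplasm. Untreated, dnsn-1 RNAi and mcm-10 deletion embryos will define normal, unassembled and slowly activated for me.

I'll shortlist candidates whose loss gives prolonged condensation with no bound GINS, after checking licensing and nuclear GINS. Where GINS stays bound and CDC-45 is also present, I'll suggest an unwinding assay. Those with no delay remain unresolved, given possible redundancy or residual protein. I'll tell her today that my picks must wait for the movies.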